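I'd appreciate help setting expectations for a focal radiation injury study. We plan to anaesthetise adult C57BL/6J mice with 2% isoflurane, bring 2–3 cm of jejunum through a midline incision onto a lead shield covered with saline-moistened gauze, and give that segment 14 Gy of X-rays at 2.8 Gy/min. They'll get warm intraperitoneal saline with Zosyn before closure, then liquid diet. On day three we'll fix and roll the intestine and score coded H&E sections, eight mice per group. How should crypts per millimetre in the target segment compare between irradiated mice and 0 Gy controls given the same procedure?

Delivering 14 Gy at 2.8 Gy/min takes five minutes, too short for much repair during exposure. A crypt survives only if at least one clonogenic cell does, and at this dose most jejunal crypts typically lose them all. Crypt cells normally cycle in roughly 12 to 24 hours, so sterilised crypts shrink and disappear over two to three days, while survivors begin to enlarge. Crypt fission restores numbers only later. Day three therefore falls near the minimum, although some dying remnants will still be visible.

Handling the bowel could itself injure the mucosa. However, roughly 10 to 20 minutes outside the abdomen, kept moist and perfused, should cause mainly transient oedema, ileus and perhaps villus tip damage. Destroying crypts generally takes severe, sustained ischaemia. Any handling effect is also shared by the 0 Gy controls, and it would have to remove most of their crypts to obscure the comparison.

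A competing possibility is that the loop becomes hypoxic and so is protected. Severe hypoxia can reduce the effective dose two- to threefold, which would spare most crypts, but that requires near interruption of blood flow. A pink loop with a slack mesentery should be far from that state, and mild cooling or anaesthesia would only shift the size of the loss.

Irradiated segments should therefore have markedly fewer crypts per millimetre than controls. As rough estimates, controls should retain about 20 to 25 per millimetre, while irradiated segments should lose half or more, with clearly regenerating crypts possibly down to a few per millimetre. Survivors should be enlarged and basophilic, beneath shortened villi. The target should be marked at surgery and scored separately within the roll, using a fixed viability criterion such as ten healthy cells per crypt, because the shielded bowel on either side should look nearly normal.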